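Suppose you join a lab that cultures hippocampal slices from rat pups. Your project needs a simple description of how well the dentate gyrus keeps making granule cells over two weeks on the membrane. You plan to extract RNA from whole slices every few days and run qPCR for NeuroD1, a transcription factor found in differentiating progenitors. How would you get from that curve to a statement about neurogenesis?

You would first have to show that the curve follows cell production. In untreated slices from week-old mice, it doesn't. Granule cell production drops by about nine-tenths in a week, while whole-slice NeuroD1 mRNA barely moves. The reason is unsettled. Doublecortin, or DCX, does fall, as does Hes5, though both understate the loss.

Now, you have rats, so treat this as something to check for. Measure all three transcripts in freshly cut slices, your day 0, and again on day 7. Starting on each of those days, give separate sister slices 10 μM BrdU for 48 hours. Culture them for 14 more days, then count cells positive for both BrdU and Prox1 per dentate area.

If the counts clearly change, adopt whichever transcript moves with them, and read it for direction only. If none moves with them, keep counting. What if the counts are flat? Then flat NeuroD1 proves nothing, because it had no change to detect, and again you count.

So put DCX on the plate, save day 0 tissue, and let the cell counts choose your marker.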